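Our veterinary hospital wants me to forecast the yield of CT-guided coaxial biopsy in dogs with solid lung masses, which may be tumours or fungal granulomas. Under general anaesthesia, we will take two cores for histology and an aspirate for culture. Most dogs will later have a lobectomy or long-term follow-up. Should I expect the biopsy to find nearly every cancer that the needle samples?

We would be sampling each mass twice but looking for tumour once. Keeping only the more reliable test costs nothing if its successes include all those of the other. If the overlap is incomplete, detectable cases slip away.

In people, the overlap is incomplete. A cell block from the post-core aspirate is worse than cores alone, yet adding it roughly halves missed lung cancers, on retrospective evidence. Since the cause is unknown, I can't assume the same gain in dogs. I do suspect that our plan would fall short, with some cancers reported as inflammation while their cells went into a culture bottle.

I'll therefore promise no figure until we have checked. After coring, we will aspirate through the introducer just before withdrawal, keep a sterile portion for culture, and fix the rest in formalin for a cell block. We will record each specimen separately, counting inadequate samples from cancers as misses. If the benefit carries over, some cancers confirmed by surgery or follow-up should appear only in the cell block, and their share of all confirmed cancers will be our added yield.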